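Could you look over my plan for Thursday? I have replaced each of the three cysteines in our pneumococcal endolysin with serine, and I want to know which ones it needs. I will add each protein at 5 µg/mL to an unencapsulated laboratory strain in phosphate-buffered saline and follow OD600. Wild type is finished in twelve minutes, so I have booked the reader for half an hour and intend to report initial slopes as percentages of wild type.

Book the whole afternoon. A weakened mutant can look inert for more than an hour and still end up killing about as well as wild type, so your slot could make a dispensable cysteine look essential. Not every endolysin behaves this way, and a long run will tell you whether yours does.

Start near OD 0.6 and keep your doses equal. Run every protein with and without 10 mM dithiothreitol (DTT), including enzyme-free cells in both buffers. Read each minute, shaking every five, for at least three hours and until the curves level off.

Correct for control decay and fit OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], with starting plateau A1, final plateau A2, midpoint t0 and width τ. Replace your percentage with two columns, one for lag, t0 − 2τ, and one for maximal rate, (A1 − A2)/(4τ). If wild type drops at once, take its steepest slope and call its lag unresolved.

Plate treated and untreated cells at one and three hours to confirm killing. If DTT rescues a mutant, do not conclude that it was oxidized, since DTT can affect even a pre-reduced enzyme's lag.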